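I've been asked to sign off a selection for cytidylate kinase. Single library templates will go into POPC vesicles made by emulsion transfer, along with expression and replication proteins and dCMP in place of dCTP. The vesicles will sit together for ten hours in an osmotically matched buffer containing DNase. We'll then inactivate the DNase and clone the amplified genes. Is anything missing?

Most people would worry about DNA from burst vesicles contaminating the harvest, but the DNase covers that.

What bothers me is that we infer a working enzyme from something that can exist apart from it. Evidence that lasts or wanders goes on testifying where its source is absent. A GFP tag does this in fungi, shining on after the transcription factor it was fused to has been degraded. The mechanism differs, but I could be making the same inference.

Our stand-in for the enzyme is its nucleotide product, which has ten hours to reach other vesicles. If it does, inactive genes will replicate and I'll waste the cloning on passengers. Guanylate kinase selections in freeze-thawed phospholipid liposomes suffer such cross-feeding, probably by leakage, so I can't rely on charge or single occupancy. With another nucleotide and differently made vesicles, I can only suspect it.

I'll ask for a pilot comparing pure POPC with POPC containing 30 mol% cholesterol, a level that helps, though incompletely, in the guanylate kinase system (we'll check how much reaches the bilayer, since emulsion transfer can incorporate cholesterol poorly). For each, we'll prepare active and inactive vesicles separately, then incubate them alone and mixed 1:1, in replicate, keeping the DNase. If specific qPCR shows inactive DNA amplifying more in the mixture, we have cross-feeding. I'll approve the membrane with the better enrichment, provided enough active DNA comes back and the enrichment holds with premixed templates.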